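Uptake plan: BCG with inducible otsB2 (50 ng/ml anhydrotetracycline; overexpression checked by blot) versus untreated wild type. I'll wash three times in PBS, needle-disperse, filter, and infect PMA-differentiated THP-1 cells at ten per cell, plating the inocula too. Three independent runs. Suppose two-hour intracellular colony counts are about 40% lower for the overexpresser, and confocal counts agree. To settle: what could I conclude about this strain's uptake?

Let's start with what a colony-count uptake assay assumes. It suits bacteria that form single-cell suspensions and plate reliably, so that one colony means one organism. BCG is waxy and clumps, and changing trehalose metabolism could change its envelope. Could we be measuring clumping or plating efficiency? We would need nearly a twofold difference between strains. Needle dispersal and filtration remove most aggregates, plating the inocula reveals unequal doses, and confocal counting doesn't depend on colony formation. Two hours also leaves little time for killing and almost none for growth.

The method further assumes that we can tell inside from outside, and BCG sticks to cells. However, surface bacteria counted in both arms would tend to blur an internalisation difference, and confocal sections let us check where they sit.

Then we have the inducer, which only one strain receives. Could it act by itself? Anhydrotetracycline is a weak antibiotic, and 50 ng/ml is an ordinary induction dose, well below what normally inhibits mycobacteria. Three washes leave the macrophages only a trace, so a 40% effect from the inducer is improbable. An induced empty-vector strain would tighten the attribution, but I wouldn't expect it to remove the difference.

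So, with counts normalised to the plated inocula, we can conclude that the induced strain is taken up about 40% less than wild type by these macrophages at two hours, most likely because of OtsB2 overexpression. We can't yet say whether attachment or engulfment is reduced, or which surface change is responsible.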